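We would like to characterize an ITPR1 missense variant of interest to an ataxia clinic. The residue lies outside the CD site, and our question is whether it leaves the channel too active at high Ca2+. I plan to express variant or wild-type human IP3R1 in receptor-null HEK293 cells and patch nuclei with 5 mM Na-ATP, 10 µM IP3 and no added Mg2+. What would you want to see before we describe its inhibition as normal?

I would want to see it at low ATP. With CD-site mutations in human IP3R1 in DT40 nuclei, 5 mM Na-ATP can erase the visible difference from wild type. Generous IP3 is no safeguard, as the double mutant passes for normal even at 10 µM. Your residue and cells lie outside that evidence, so test both ATP levels before telling the clinic that the result is negative.

Build your main series around 100 µM Na-ATP and 1 µM IP3, without added Mg2+. Make a second with 5 mM Na-ATP and the same IP3. Work out and measure free Ca2+ in every solution, allowing for what ATP binds. Map the wild-type rise, peak and fall separately in each series, reaching well over 10 µM, and allow for a low-ATP peak around 1–10 µM.

Then compare variant and wild type within each series. If they activate and peak alike but the variant stays more active as wild type drops, report impaired inhibition. If neither series separates them, report that you detected no defect and list both conditions.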